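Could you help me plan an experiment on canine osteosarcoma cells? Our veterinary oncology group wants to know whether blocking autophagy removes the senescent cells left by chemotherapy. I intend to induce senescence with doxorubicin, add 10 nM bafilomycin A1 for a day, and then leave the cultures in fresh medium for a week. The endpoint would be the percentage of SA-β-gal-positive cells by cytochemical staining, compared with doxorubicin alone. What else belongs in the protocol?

A quick tally of blue cells could credit bafilomycin with removing cells that are still attached to the dish. In human HCT116 cells made senescent with doxorubicin, that pulse leaves almost no staining a week after washout, although enlarged, polyploid cells persist and p21 is elevated. Whether dog osteosarcoma behaves this way is an open question, so build the test into your first run.

1. Set up untreated, doxorubicin-only and pulsed cultures, with enough wells to sample at washout and seven days afterward.

2. At both times, stain at pH 6.0, count cells and label with EdU. Give this step the most care. You need to know whether large, non-replicating cells remain, and whether they stain in each arm.

3. Compare DNA content using propidium iodide flow cytometry. This detects polyploid cells regardless of their blue staining, though it may be no more accurate for senescence. Some polyploid cells divide, and their fraction rises whenever diploid cells are lost.

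4. If big, EdU-negative cells remain colorless, try counting those that are also p21-positive. Use an antibody that recognizes canine p21 and set all thresholds on untreated cells. This combined score has yet to be validated.

5. Seek corroboration with canine IL-8 and VEGF ELISAs, expressed per cell, and an LDH release assay. Trust the ELISAs only if doxorubicin alone raises secretion above the untreated level. Higher LDH would leave injury and senescence entangled, and late regrowth of small cells can also push secretion up.

Choose your endpoint from step 2. Arrested giant cells that still turn blue mean you can retain SA-β-gal. Their disappearance calls for a look at cell death, and EdU uptake calls for a look at escape, although DNA replication alone doesn't prove division. If they survive and lose their color only in the pulsed arm, stop requiring the stain and do not report the drop as clearance.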